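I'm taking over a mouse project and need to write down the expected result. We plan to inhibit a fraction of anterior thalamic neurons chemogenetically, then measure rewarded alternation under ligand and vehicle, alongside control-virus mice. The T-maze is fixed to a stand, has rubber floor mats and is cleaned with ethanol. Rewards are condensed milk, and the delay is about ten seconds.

My first impulse is to predict lower accuracy. But we're turning down one contributor to a score that may have several, and whatever we leave untouched can prop that score up. Slice physiologists meet this when they disable release from dopamine neurons: norepinephrine fibres still activate the same receptors, so the remaining current makes the damage look smaller than it is.

Our untouched input would be the arms themselves. Ethanol won't remove a worn patch of rubber or a mark on a wall, and a mouse could simply avoid whichever it has just met. So I should expect that we may see little change even if spatial memory suffers. Stationary mazes can hide partial silencing in rats, probably for this reason. For mice I can only suspect it.

To find out, I'll add trials in which arm identity is useless. We need a symmetrical cross, blocked to form a T, that turns unpredictably through 90° or 180° in either direction between sample and choice. The start stays put in the room, and reward follows room location. I'll give at least four drug-free rotation sessions, match delays across versions, and confirm that controls stay well above 50%. I'll call a deficit rotation-specific only if the virus-by-drug-by-task interaction supports it.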